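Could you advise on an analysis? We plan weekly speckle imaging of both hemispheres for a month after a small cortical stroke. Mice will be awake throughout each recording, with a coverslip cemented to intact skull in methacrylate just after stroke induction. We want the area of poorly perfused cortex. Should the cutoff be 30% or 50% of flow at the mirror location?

Anesthetic effects on flow would be most people's first question, but your recordings are awake.

Either cutoff treats a dark pixel as a property of the tissue, although you are viewing it through a layer that cures spontaneously. Such layers can become rigid with their defects still inside, beyond repair.

Cement artifacts look black in speckle flow maps. On the injured side they could count as tissue that never reperfuses, while on the healthy side they would lower the reference and could conceal real damage. No threshold solves both problems.

I'd build the windows with NOA61, because nothing sets until you switch on the UV. Apply it to untreated bone, as chemical clearing has shown no durable advantage. Lower the glass onto a central drop, fill the gaps, and remove all bubbles before curing with the eyes covered. Findings across labs are inconsistent, so first follow a few uninjured mice from surgery day, checking weekly for black patches. Exclude artifacts and their mirror pixels before applying either cutoff.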